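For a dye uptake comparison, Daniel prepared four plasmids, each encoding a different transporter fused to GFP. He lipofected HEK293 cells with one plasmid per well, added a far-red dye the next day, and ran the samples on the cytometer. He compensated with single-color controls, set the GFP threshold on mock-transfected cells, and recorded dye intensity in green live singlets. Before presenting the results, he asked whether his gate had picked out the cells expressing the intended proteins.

Daniel's gate is appropriate. Four plasmids and a single color would worry me if the plasmids had been mixed and each cell needed to express them all. In that setting, many cells express only part of the set despite taking up abundant DNA, and each plasmid needs a reporter of its own.

Here, however, each well received one plasmid. There is no companion construct that a green cell could be failing to express, and the fluorescence comes from the very protein he is studying. Using the same color throughout causes no ambiguity, because the well identifies the transporter. His mock-transfected cells provide the right background for the threshold, and his single-color controls handle spillover between GFP and the dye.

He should go ahead with the analysis as planned. For each transporter, he can report the GFP-positive percentage of live singlets and the dye intensity within that gate, alongside dye-treated mock cells and the variation between replicate wells. He has no reason to reclone the constructs or apply a co-expression correction to his counts.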